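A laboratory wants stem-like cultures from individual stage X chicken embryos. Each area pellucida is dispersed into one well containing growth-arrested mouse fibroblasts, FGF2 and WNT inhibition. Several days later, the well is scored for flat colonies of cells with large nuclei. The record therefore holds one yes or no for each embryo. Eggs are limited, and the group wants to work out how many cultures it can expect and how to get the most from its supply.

1. Each embryo gets one attempt. If k of N seeded embryos give colonies, efficiency is p = k/N. Obtaining M cultures then takes about M/p embryos.

2. A well scores yes only if some cells remain undifferentiated. That depends on their surroundings, so p belongs to the feeder and medium as well as to the embryos.

3. The obvious simplification is to treat all mouse fibroblasts as equivalent and optimize the medium. It fails here. On primary mouse embryonic fibroblasts (MEFs), p is around 0.1 with IWR-1, XAV-939 or both. On the STO line, it is roughly three quarters with either inhibitor and can approach 1 with both. The mechanism is unknown.

4. Substitution sets the priorities. Ten cultures cost about a hundred embryos on MEFs, about fourteen on STO with one inhibitor, and little more than ten on STO with two. Choose STO first, and then combine the inhibitors.

5. The feeder must not overgrow the well. Expand STO in DMEM with 10% fetal bovine serum, apply 10 µg/mL mitomycin C for two hours, wash, and freeze aliquots. Thaw them into 24-well plates coated with 0.1% gelatin one day before seeding.

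6. Colonies must form and then survive transfer. Exclude PD0325901 and CHIR-99021, which reduce colony formation, and use 4 ng/mL FGF2, because 10–20 ng/mL hinders passaging. Renew the medium daily. After two to three days, use Accutase for five to seven minutes and replate on fresh STO in 12-well plates.

7. A yes must reflect cell identity. Stain for SSEA-1, compare POUV, SOX2 and NANOG with fresh blastoderm, and test embryoid bodies for three germ layers.

8. These values of p have a narrow evidence base, so estimate your own on expendable embryos while piloting inhibitor doses.

Finally, p describes only the start of a culture. Even when it is high, expect weaker pluripotency gene expression than in the embryo and a lifetime of several passages.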